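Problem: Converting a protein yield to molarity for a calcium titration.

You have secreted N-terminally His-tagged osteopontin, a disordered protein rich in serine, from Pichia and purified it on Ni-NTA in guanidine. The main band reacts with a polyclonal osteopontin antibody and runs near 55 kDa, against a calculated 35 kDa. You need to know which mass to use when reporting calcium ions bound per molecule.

Solution: Use neither until you have identified both ends of the chain. O-mannosylation can slow a proteolytic fragment so much that it runs above the intact protein's calculated mass. Tagless fragments can also copurify in guanidine, probably through native histidine clusters.

Have each major band sequenced by Edman degradation, allowing for mixed starts. Count the residues from the observed start to the construct's end and multiply by 110 Da. This gives an upper bound on the polypeptide mass. Compare anti-His and anti-osteopontin blots, test the other end with a C-terminally tagged version, and inspect a stained gel for small pieces.

Check for sugar with periodic acid–Schiff staining and broad-specificity α-mannosidase, including an enzyme-only lane. Do not take your mass from the digested band, since digestion may be incomplete and the enzyme may contain proteases.

Once the boundaries are known, divide the polypeptide concentration in grams per liter by that chain's molar mass. If it is a fragment, report the calcium binding as that fragment's, because some sites may be missing.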